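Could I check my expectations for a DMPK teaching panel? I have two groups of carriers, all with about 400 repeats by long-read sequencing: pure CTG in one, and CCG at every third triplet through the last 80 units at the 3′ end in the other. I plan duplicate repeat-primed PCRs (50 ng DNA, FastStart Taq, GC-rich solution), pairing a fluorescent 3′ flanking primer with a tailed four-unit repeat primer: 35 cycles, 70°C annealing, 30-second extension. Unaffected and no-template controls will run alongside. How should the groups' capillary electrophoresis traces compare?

Repeat-primed PCR produces a ladder because the repeat primer can anneal at successive triplets, each at a different distance from the labelled flanking primer. The trace therefore maps available priming sites from the 3′ end inward. In a pure 400-repeat allele, these sites are continuous, giving peaks every 3 bp that fade well before the full 1.2 kb is reached.

The main risk is that the interruptions remove those sites. An isolated CCG would leave only a small gap, but with CCG at every third triplet, the longest pure run is two CTGs. Every position for a four-unit primer then contains at least one mismatch in just 12 bases, so priming should largely fail across about 240 bp, exactly where the strongest signal normally arises. The remaining 320 pure repeats can still be primed, but their products start at roughly 300 bp or more, including flank and tail. They must also cross a very GC-rich block and compete with short products from the normal allele. GC-rich solution helps extension but cannot repair mismatches.

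A second concern is that 70°C is very stringent for a 12-base match, since the tail contributes nothing to initial priming. A weak ladder in the pure carriers would reveal this and call for a lower temperature or longer primer. The unaffected and no-template controls cannot reveal dropout caused by interruptions.

The groups should therefore look different despite their equal repeat lengths. Provided priming works, pure carriers should show a continuous, decaying ladder extending beyond the normal range. Interrupted carriers should show the normal allele's short ladder followed by a long, nearly blank stretch, with at most a weak ladder resuming beyond about 80 units. They could easily be misread as unaffected. Adding a repeat-primed reaction from the pure 5′ end should reveal the expansion in both groups.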